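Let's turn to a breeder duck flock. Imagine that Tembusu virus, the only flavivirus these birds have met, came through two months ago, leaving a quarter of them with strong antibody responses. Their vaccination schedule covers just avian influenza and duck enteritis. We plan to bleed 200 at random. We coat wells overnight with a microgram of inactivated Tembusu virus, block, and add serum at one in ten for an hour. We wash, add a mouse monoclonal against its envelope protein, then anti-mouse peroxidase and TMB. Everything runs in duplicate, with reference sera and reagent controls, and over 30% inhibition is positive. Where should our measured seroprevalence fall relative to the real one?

In this blocking ELISA, duck antibodies register by occupying envelope sites that the monoclonal would otherwise bind. An undercount could arise if the coating offered more sites than the serum could cover. However, a well retains only a few hundred nanograms of protein, giving at most a few picomoles of the relevant epitope and probably much less. Assuming 100 μL per well, serum at one in ten supplies roughly 50–100 μg of IgY. If around 1% is virus specific, that is several picomoles of bivalent antibody, which can also obstruct the monoclonal from neighbouring sites. Strong responders should clear 30% inhibition comfortably, and two months is too short for much loss of positivity.

An overcount would require unrelated antibodies or serum components to block those sites. Envelope antibodies do cross-react among flaviviruses, but these birds have met no others, and influenza and duck enteritis vaccines contain unrelated viruses. Concentrated serum can interfere nonspecifically, but washing before adding the monoclonal and calculating inhibition against negative reference serum make a 30% effect unlikely.

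Measured seroprevalence should therefore fall close to the real value, about 25%, or 50 of the 200 birds. Sampling alone allows roughly 19–31%, with no substantial bias expected in either direction.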